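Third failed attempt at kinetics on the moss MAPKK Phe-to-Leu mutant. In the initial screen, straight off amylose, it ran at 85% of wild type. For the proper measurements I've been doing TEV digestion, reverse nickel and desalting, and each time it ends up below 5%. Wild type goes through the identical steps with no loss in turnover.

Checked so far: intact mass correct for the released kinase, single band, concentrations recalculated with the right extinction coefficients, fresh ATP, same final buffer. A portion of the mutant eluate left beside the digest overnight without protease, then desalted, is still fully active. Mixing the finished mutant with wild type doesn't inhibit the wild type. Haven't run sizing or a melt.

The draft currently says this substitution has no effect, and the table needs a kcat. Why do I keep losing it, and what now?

Most likely MBP is stabilising a marginal mutant, which misfolds or aggregates once released, while wild type needs no such help. Your undigested control clears waiting and desalting, leaving cleavage or the nickel step.

1. Assay the digest before and after nickel, spinning samples and measuring soluble protein. Loss before nickel implicates cleavage. If it comes afterwards, substitute size exclusion.

2. Run sizing and a melt on both cleaved proteins, looking for aggregation or earlier unfolding.

3. Try cleaving at 4 °C with 10% glycerol and MgADP, removing the ADP just before assaying.

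For the table, measure both proteins as uncleaved, sized fusions, with matched activation, and label the values as apparent kcat of the MBP fusions. Replace "no effect" with a statement that the mutant retains near wild-type activity as a fusion but falls below 5% after tag removal and repurification. Neither format settles what happens in moss. That would need native-promoter complementation of a null, alongside wild type, with protein levels checked.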